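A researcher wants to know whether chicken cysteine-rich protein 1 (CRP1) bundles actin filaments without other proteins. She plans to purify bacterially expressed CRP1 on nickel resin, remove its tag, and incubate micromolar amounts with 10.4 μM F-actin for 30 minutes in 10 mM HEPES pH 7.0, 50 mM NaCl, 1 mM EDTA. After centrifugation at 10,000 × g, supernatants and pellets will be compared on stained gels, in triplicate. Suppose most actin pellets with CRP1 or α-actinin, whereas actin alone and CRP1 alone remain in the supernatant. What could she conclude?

Your comparison rests on single actin filaments staying in suspension at 10,000 × g while large assemblies sediment. The actin-only tube shows that the buffer and spin do not bring filaments down, and α-actinin shows that cross-linked filaments are recovered. What remains is whether adding CRP1 changes anything else that those controls would miss.

One possibility is that the recombinant protein forms shapeless aggregates that drag actin down. To explain your result, these would have to capture most of 10.4 μM actin, although CRP1 alone stays soluble under the same conditions. Precipitation that occurs only on mixing isn't strictly excluded, but a soluble protein joining preformed filaments at neutral pH and moderate salt is much more likely to be cross-linking them. EDTA could remove some zinc from the LIM domains, but it is also present in the CRP1-only tube, where gross precipitation would show up.

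The other difference is whatever accompanies CRP1 from purification. Nickel ions can draw actin filaments together, but trace carryover would be chelated by 1 mM EDTA, and tag removal eliminates bridging through the histidine tag. A bacterial contaminant would have to cross-link most of the actin while being only a minor component of the preparation, which is unlikely. Matching the storage buffer across tubes covers any added salt, and CRP1 moving into the pellet with actin would support its direct involvement.

You could reasonably conclude that CRP1 directly cross-links F-actin into large assemblies without another protein, which is the standard sedimentation evidence for bundling under these conditions. Bundles are the likeliest form, since such a small cross-linker would hold filaments close together. The spin does not reveal their geometry, so use fluorescent phalloidin or negative-stain electron microscopy to confirm parallel bundles as opposed to a meshwork. I would expect that to support your reading.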